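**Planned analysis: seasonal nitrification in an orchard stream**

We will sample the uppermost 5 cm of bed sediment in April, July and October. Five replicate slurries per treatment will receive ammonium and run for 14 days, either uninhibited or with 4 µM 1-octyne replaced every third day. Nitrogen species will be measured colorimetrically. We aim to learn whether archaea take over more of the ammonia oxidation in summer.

**Rationale.** Replacing octyne does not keep ammonia-oxidizing bacteria from growing in shallow stream slurries. Nitrate from those bottles overestimates archaeal activity, and a July peak could reflect bacteria escaping inhibition.

**Measurements.** The deciding variable will be the ratio of final to initial bacterial amoA copies, determined by qPCR with and without octyne in every season. Archaeal amoA will be counted but will not stand in for activity. Each run will include ammonium-free controls and amended bottles containing 6 µM acetylene. Rates will be based on summed nitrate and nitrite.

**Reporting rules.** A run in which bacterial copies increase in neither treatment will be repeated for longer. A run in which they increase only without octyne will qualify for the conventional archaeal estimate, the octyne rate divided by the uninhibited rate. A run in which copies and nitrate both increase under octyne will not qualify. If all three seasons qualify, we will test for a summer rise in archaeal share. Otherwise, we will test and report the seasonal pattern in "octyne-resistant nitrification".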